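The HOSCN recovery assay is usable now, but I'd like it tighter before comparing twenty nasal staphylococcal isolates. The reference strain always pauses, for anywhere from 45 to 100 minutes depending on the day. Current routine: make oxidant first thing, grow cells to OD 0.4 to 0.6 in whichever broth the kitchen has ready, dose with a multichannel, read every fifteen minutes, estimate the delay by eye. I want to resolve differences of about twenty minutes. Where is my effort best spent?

Spend your effort on using one batch of medium. The same dose of HOSCN can give very different delays in different media, so changing broths probably explains much of your spread. Reserve one lot of filter-sterilised broth for the whole study, after checking that all twenty isolates grow in it. I'd start with LB. A defined, low-thiol medium sounds better, but S. aureus can grow straight through a dose in RPMI that stalls it in LB. That may vary by strain, so choose by the pause your reference actually gives.

Then tighten these, in order:

- Make HOSCN when the cells are nearly ready, keep it on ice, and measure it with TNB just before dosing, because it decays through the morning.
- Dilute exponential cultures to one OD, say 0.1, in warm medium. Your current range varies the dose per cell by 50%. Retitrate for a pause of about an hour.
- Read every five minutes, and calculate delay as the extra time treated wells take to double their starting blanked OD compared with untreated wells.
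- Run triplicate wells with the reference on every plate, and shuffle isolate positions between days.

Before screening, run the reference on four separate days. If the standard deviation is around ten minutes, five or six independent runs per isolate should resolve twenty minutes for a planned comparison, though testing every pair needs more. If it stays higher, put all isolates on each plate, include day as a block in the analysis, and retest the extremes side by side.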